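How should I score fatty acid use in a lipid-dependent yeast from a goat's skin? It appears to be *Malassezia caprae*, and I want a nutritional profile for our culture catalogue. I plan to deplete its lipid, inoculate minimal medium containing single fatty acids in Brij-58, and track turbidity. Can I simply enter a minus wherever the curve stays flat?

That risks false negatives. Starved *M. furfur* in minimal medium can fail to grow on usable oleic acid in Brij-58, and your species might too. Start with 1 mM acid in 1% Tergitol NP-40, which works for oleic and palmitic acids in *M. furfur* and *M. pachydermatis*.

Check it for your isolate by comparing 1% Tergitol, 1% Brij and no detergent, each with and without 1 mM oleic acid, beside modified Dixon medium. Leftover lipid may give weak growth, so award a plus only above the carrier-only control. Record flat curves as "no growth in this carrier".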